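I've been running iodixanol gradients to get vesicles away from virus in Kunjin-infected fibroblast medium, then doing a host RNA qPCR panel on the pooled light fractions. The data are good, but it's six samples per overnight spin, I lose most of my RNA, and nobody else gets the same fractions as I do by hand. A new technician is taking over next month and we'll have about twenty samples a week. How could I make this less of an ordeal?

I'd try heat plus RNase, then precipitation. Heat opens Kunjin virions, exposing viral and any packaged host RNA to digestion, while surviving vesicles shield theirs. Treat mocks identically.

1. Clear a fixed volume at 5,000 g for 1 hour at 4°C in sealed buckets.
2. Add RNase A to 1 U/mL, without detergent, then heat at 56°C for 1 hour.
3. Remove denatured protein at 3,000 g for 15 minutes at 4°C.
4. Precipitate the supernatant with ExoQuick-TC, drain thoroughly and lyse directly in TRIzol. Add a spike-in and extract on a low-elution-volume column.

Clearance may vary with titre, so test untreated, heated and fully treated pellets by plaque assay and viral RT-PCR. Maintain containment until inactivation is confirmed.

Some cargo may be lost, so before the handover, split three infected and three mock harvests between this method and your gradient. If fold changes agree and Cts are as good or better, switch. Have the technician run half, which also tests the written protocol.

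If heating harms your targets, clear fresh medium at 300 g for 10 minutes and 2,000 g for 20, then concentrate to 0.5 mL (100 kDa filter). Collect one fixed pool from a qEV column into three volumes of TRIzol LS, though infectious virus co-elutes. For virus depletion, try overnight capture from the concentrate on CD9/CD63/CD81 magnetic beads, washing and lysing directly on them. This selects a subpopulation, and you should check viral RNA carryover.

Keep the gradient for confirming key findings, pooling by refractive index so that everyone collects the same densities. If you currently pellet those fractions, try extracting directly, since that spin may be where your RNA goes.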